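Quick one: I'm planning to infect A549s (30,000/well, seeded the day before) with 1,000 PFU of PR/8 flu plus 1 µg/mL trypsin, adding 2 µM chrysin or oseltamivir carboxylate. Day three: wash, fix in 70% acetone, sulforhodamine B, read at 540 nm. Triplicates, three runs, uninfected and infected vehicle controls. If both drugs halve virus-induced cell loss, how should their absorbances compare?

Sulforhodamine B binds basic residues in fixed protein, so absorbance at 540 nm reports how much cell material remains attached after washing. It does not depend on metabolism or dye reduction, which flavonoids can disturb in other assays. Chrysin absorbs mainly in the ultraviolet and is washed away before staining, so neither compound should contribute colour. If a drug gave no protection, its wells would simply read like the infected vehicle control.

Chrysin could hide its own protection by killing cells or slowing their growth. To erase a half rescue when the virus removes, for illustration, 60% of the cells, it would have to cut the remaining protein by over 40%. Such effects in A549 cells generally require tens of micromolar, so at 2 µM any loss should be small. Toxicity would also lower the signal, making it a poor mimic of protection here. Uninfected wells containing chrysin would confirm this cheaply.

Trypsin could also loosen cells over three days, making washing losses look like viral damage. However, 1 µg/mL is a usual concentration for influenza culture, and with the same medium in the uninfected control, modest detachment is built into the baseline. It would matter only if those control monolayers were visibly lifting. The inoculum, roughly 0.02 to 0.03 PFU per cell, leaves room for several rounds of spread, so oseltamivir carboxylate has an opportunity to act.

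The two drugs should therefore give about the same absorbance, midway between the infected and uninfected vehicle controls. For example, if the blank-corrected controls read 0.4 and 1.0, both should read about 0.7. Protection is calculated as (treated − infected)/(uninfected − infected), giving 50% for each, even if the drugs act by different mechanisms.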